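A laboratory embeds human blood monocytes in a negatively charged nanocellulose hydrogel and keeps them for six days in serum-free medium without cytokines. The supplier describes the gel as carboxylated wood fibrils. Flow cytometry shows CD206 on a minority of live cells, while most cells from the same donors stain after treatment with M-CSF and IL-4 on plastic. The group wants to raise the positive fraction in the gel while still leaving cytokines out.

**Question 1. What should the group change first?**

It should switch to phosphorylated fibrils, with about 0.84 mmol of phosphate per gram. Expect roughly twice the positive fraction that carboxylate gives, which can bring the culture close to the cytokine control.

**Question 2. Would another negatively charged gel, such as a sulfated one, serve equally well?**

No. Even when stiffness and substitution are alike, the particular group matters, and sulfated fibrils do little better than unmodified cellulose. The mechanism is unknown. Support comes from few donors and a single phosphorylated material, so the group should compare its old and new gels within each donor. It should adjust solids to match storage modulus at 37°C, since equal concentrations give unequal stiffness.

**Question 3. How should the cells be introduced?**

Start with autoclaved 0.5% gel. Blend 19 parts with one part 10× PBS, then blend 20 parts of this with one part dense cell suspension. These small additions leave about 0.45% solids, whereas mixing in an equal volume of cells would halve the concentration and soften the gel.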